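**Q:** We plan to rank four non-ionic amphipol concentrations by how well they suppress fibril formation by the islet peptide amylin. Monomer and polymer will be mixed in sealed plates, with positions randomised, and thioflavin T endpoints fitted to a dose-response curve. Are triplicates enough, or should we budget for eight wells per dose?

**Best answer:** Edge effects are what people usually raise, but randomising positions keeps them from systematically favouring a dose.

Before counting wells, notice that your treatment could change access to the thing being measured. A probe misses whatever is shielded, and misses most where shielding is greatest. In electron microscopy, certain antibody fragments bind lone HIV envelope subunits yet leave closed assemblies bare, probably because adjacent subunits cover the site.

If amphipol shields amylin fibrils from dye, increasing doses could produce a convincing inhibition curve without removing any fibrils. Eight wells would just make that error more precise.

This needs testing for amylin, but monomeric Aβ42 with the polymer can give abundant fibrils and hardly any signal, possibly because of coating. Aβ42 oligomers transferred into it from detergent remain fibril-free and are similarly dim. So run a triplicate pilot and spend the savings on negative-stain electron microscopy. Once untreated amylin has formed fibrils, image every dose, the control and polymer alone. If dim wells contain abundant fibrils, rank the doses by pelleting instead, calculating 1 − (supernatant concentration / total concentration).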